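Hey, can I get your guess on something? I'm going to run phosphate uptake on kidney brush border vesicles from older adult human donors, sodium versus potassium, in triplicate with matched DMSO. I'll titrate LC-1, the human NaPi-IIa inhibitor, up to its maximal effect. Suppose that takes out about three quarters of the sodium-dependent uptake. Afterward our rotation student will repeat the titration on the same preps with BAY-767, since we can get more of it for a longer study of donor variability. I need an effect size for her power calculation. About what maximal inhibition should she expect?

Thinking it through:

My first instinct is three quarters, since two inhibitors that fully block the same transporter should reach the same floor. That only follows, though, if everything LC-1 removes is NaPi-IIa.

The potassium comparison takes care of sodium-independent uptake and binding, and matched DMSO covers the solvent. Using the same preps removes donor differences, and some activity lost in storage should affect absolute uptake more than percent inhibition. None of that tells me which sodium-dependent carrier was blocked.

Human brush border also contains the closely related NaPi-IIc, and probably some PiT-2. NaPi-IIa dominates in adult mice, which makes three quarters look reassuring, but I distrust that comparison. Losing NaPi-IIc barely disturbs phosphate balance in mice, whereas in people it causes phosphate wasting that can persist into adulthood. It could therefore carry a substantial share in these donors.

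Now, LC-1 is being pushed to its maximal effect, which is where a related transporter is most likely to be hit. I don't know that it spares human NaPi-IIc at those concentrations, and being called a NaPi-IIa inhibitor doesn't establish that. If it blocks both with similar potency, even a smooth curve with one plateau would hide the second target. As I understand it, BAY-767 is selective for NaPi-IIa, so it would leave that extra component running. The two could agree, but a mismatch would most likely make her effect smaller and her study underpowered.

I would expect less than three quarters and provisionally plan on about 40% inhibition of sodium-dependent uptake. I am moderately confident of the direction, while the number is only a cautious guess. She should fix the final sample size from her own BAY-767 plateau and its spread across donors, and include one condition with LC-1 added on top of saturating BAY-767. A further drop would suggest that the original three quarters included something besides NaPi-IIa.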